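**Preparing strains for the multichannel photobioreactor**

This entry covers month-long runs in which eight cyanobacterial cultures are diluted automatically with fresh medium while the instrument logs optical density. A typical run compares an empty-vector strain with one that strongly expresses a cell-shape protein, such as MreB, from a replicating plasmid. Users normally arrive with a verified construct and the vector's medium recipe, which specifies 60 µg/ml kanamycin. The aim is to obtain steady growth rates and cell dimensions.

Establish the reservoir dose before the run. The expressing strain may sustain only about a tenth of the vector's dose, probably because stronger selection favors more plasmid copies and thus lethal amounts of protein.

1. **Start inocula near 4 µg/ml.** This is one fifteenth of the vector's dose, and a mere fivefold cut may still lose every vessel. Keep a lower-dose backup, and include low-dose plates when selecting transformants as a precaution.

2. **Run a pilot at 60, 30, 15, 7.5, 3.8 and 1.9 µg/ml.** Repeat it for each host, because one with less of the native protein may tolerate more.

3. **Grow plasmid-free cells at those concentrations.** The bottom of the range may not select reliably.

4. **Continue through several full cycles of dilution and regrowth.** Never shorten this step. A good opening trace can overstate the lasting dose about fourfold, with collapse following a few cycles later.

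5. **Pellet a sample from each vessel every cycle.** Blue or pink supernatant reveals phycobiliproteins from lysed cells. Optical density alone cannot separate slow growth from growth offset by lysis.

6. **Fill the reservoirs at a dose that gives repeated growth, no lysis and plasmid retention.** If plasmid-free cells also survive, use shorter runs from early-passage inocula and check the plasmid often. Raising the dose into the lytic range would sacrifice the strain.

7. **Confirm overexpression by immunoblot against the empty-vector strain at the final dose.** Weak selection can be enough, but the plasmid's presence does not establish elevated protein.

8. **Feed control vessels the same medium.** Unequal kanamycin would confound the growth rates.

These ratios are rough guides drawn mainly from BolA in Fremyella diplosiphon, without copy-number measurements or established plate doses, so trust your pilot over them. Harmless proteins may need no reduction, and the copy-number reasoning does not cover fully segregated chromosomal insertions.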